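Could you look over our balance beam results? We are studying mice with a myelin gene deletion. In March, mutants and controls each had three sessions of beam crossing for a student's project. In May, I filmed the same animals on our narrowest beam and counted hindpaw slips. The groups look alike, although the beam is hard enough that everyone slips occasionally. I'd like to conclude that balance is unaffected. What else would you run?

Those March sessions stand out. Mutants may gain more from equal practice, enough to hide poor balance even on your narrowest beam. Test age-matched littermates that have never crossed one. Failing that, use an unfamiliar challenge, such as an irregular ladder, and repeat the beam that week to control for age. Impairment only in naive mice or on the ladder suggests compensation. This concern rests on limited rotarod evidence, so check before assuming a deficit. Meanwhile, report "no detectable difference in beam-experienced mice; compensation through practice cannot be excluded."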